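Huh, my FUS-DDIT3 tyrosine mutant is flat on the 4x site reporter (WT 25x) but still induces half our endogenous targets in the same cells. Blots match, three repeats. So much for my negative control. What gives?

Most likely it's a real partial loss of function that the 4x reporter exaggerates. Isolated sites can lean heavily on the tyrosines, as with the related EWS/FLI, whereas native enhancers may have partners that compensate, though that's unproven. The intact DDIT3 zipper can also still alter genes by binding C/EBP proteins. Less likely, overexpression stress is inducing endogenous DDIT3 and ATF4.

To distinguish these, run qPCR on WT, your mutant, empty vector, DDIT3 alone and the tyrosine mutant with a disrupted zipper. If DDIT3 alone matches your mutant, those targets don't need FUS. If only the fusions with intact zippers induce them, suspect residual FUS activity. If the double mutant still induces them, blot for ATF4 and lower expression.

For your negative control, use the double mutant if it's nuclear and flat on both the reporter and endogenous targets, or otherwise empty vector. Keep the tyrosine mutant, since it may separate two target classes. Screen future mutants on a native target promoter alongside the 4x before calling any inactive.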